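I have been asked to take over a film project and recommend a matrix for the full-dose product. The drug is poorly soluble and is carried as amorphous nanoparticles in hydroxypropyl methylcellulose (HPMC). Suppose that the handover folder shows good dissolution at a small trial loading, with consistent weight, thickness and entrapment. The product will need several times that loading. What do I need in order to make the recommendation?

My first thought is that the fuller film must release at least as many milligrams as the trial one. I cannot rely on that. In this class of film, adding drug can lower the absolute mass released, and the physical checks in the folder would not reveal it. Nor can I dismiss HPMC, since drugs and grades may behave differently.

What I need most is a dissolution run at the product's loading, with the trial loading alongside. I will use equal areas and tabulate both mass and percentage.

If release collapses, I will not assume I know why. I will repeat both loadings under verified sink conditions and assay the filtered medium, the unfiltered medium and an extract of the spent film. Recovery of release, or missing drug found as solids in the medium, would send me back to the assay. Drug left in the film would send me to the formulation.

Hydroxypropyl starch restores release for curcumin–chitosan particles, though it would only be a candidate for ours. I will recommend HPMC if full-dose release is adequate, and try that starch first if the film holds on to the drug.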